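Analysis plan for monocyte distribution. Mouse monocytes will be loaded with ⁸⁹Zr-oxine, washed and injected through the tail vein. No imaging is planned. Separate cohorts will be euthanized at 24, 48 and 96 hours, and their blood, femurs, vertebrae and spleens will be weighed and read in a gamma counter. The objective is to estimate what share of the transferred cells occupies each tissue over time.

Tissue counts arise both from labeled cells and from zirconium that dying cells release, which circulates and lodges in bone. Killed-cell controls reveal this excess but cannot remove it. We will therefore inject deferoxamine, 50 mg/kg intramuscularly, 30 minutes before the cells and three times daily until euthanasia. It gets most released metal excreted, apparently without stripping live cells. With ⁶⁸Ga we would use deferiprone instead. Chelated mice will supply the estimates, and unchelated cohorts will show the removable background. Because supporting evidence is limited, we will check blood against donor-specific qPCR.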